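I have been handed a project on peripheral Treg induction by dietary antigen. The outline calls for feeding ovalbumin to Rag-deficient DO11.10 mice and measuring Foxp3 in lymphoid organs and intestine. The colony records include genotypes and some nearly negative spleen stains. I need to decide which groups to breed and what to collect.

My first instinct is that one receptor and no ovalbumin should mean no Tregs. That works for the thymus, which lacks a selecting agonist, and nearly works for spleen. But the intestine contains food and microbial antigens that may cross-react, in surroundings that favor conversion. Its Foxp3+ percentage among CD4+ cells could be higher than in a normal mouse.

So my priority is an untreated group sampled in every compartment, including both small and large intestinal lamina propria and small intestinal epithelium. I will add wild-type comparators and obtain counts, since a large percentage may represent few cells. The evidence is narrow and other labs' results vary, which makes checking our colony essential.

Diet also shifts the baseline. I will start chow and purified casein groups before weaning, each with and without later ovalbumin. I should not expect purified food to bring it to zero.

Could markers spare me these controls? No, because the background can match thymic Tregs in Helios, Neuropilin-1 and demethylation. If it appears, I will confirm the transgenic receptor, its absence from thymus and its reduction on purified diet. To demonstrate conversion itself, I will transfer sorted naive Foxp3-negative cells into congenically marked hosts.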